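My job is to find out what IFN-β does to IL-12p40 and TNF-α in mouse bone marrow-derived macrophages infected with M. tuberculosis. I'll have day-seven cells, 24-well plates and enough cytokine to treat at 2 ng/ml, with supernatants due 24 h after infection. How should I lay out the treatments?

There are two inputs, and nothing fixes their spacing. An input that comes early can change the cell that receives the next, while one that comes alongside acts on a response already starting. Those needn't give the same outcome.

If I let convenience decide when the interferon goes in, a morning dose with the bacteria would have me call it an inhibitor, and a dose late the previous evening would have me call it an enhancer.

That is how these cells behave: both cytokines fall with addition near infection, and rise after 8–12 h of pretreatment, despite extra IL-10. Priming is the suggested explanation, but it's unproven. So I'll dose 12, 8, 4, 2 and 0 h ahead of one shared infection, wash all wells alike, and give each time its own untreated infected control. I'll believe a reversal only if the 0 h wells show suppression in the same run.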